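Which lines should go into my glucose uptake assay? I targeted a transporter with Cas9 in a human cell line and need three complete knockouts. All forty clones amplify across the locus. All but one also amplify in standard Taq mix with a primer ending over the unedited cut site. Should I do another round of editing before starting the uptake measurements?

A small indel only blocks that primer when conditions are stringent, and at 1.5 mM MgCl₂ Taq may extend it anyway. You may already have your knockouts. Using parental cells and a known one-base mutant, try both hotter annealing (include Tm +4 °C) and magnesium in 0.05 mM steps around 0.8–1.0 mM. Reports on heat alone are inconsistent, so trust your controls. Low magnesium can reject indels over 40–45 cycles yet detect around 1% wild type. Repeat your screen where only the parental control amplifies, and sequence the negatives before measuring uptake.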